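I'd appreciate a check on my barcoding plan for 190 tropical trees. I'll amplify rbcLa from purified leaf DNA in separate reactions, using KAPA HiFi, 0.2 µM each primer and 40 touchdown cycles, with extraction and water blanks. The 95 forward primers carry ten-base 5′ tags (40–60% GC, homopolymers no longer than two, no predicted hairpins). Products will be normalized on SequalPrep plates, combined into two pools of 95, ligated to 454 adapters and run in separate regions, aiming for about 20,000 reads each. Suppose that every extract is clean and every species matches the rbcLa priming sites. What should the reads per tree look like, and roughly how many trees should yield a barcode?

Dividing 20,000 reads among 95 trees gives about 210 each, and with clean extracts and matching primers, almost every tree should amplify.

Different tags can alter PCR efficiency, which could make that distribution very uneven. However, your tags are well designed, each reaction runs separately for 40 cycles towards plateau, and SequalPrep caps each product's contribution. Differences in efficiency should therefore leave only modest differences in the pool. Ligation also puts amplicons in either orientation, so about half the reads will start at the untagged end and be assignable only if they span the whole product, roughly 600 bases. Even losing all of those leaves about 100 per tree before quality filtering, while ten to twenty good reads usually suffice for a consensus over the region they cover.

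The straightforward expectation holds. You should average roughly 100 to 200 assignable reads per tree, with a severalfold spread, and recover a barcode from nearly all 190, probably 180 or more.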